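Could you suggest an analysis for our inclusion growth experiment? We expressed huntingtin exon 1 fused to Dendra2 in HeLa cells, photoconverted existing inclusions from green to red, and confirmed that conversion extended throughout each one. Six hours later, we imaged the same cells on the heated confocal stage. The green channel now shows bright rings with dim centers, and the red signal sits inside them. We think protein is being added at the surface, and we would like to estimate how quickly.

Your interpretation fits, and you can go straight to measuring growth. Huntingtin rings are ambiguous when they come from immunostaining, because one clone can leave a center dark that a different clone labels. That is when I would ask for a second epitope. Both of your colors come from Dendra2 itself, so antibody recognition cannot be shaping the pattern.

1. Take the central plane of each inclusion at both times, using matched, unsaturated settings.
2. Subtract background and correct for any bleed-through between colors.
3. Plot radial intensity profiles, and check that the red region has stayed about the same size.
4. Define the starting radius by the half-maximum of the red edge just after conversion, and the final radius by the outer half-maximum of the green ring.
5. Subtract the starting radius from the final radius and divide by six hours.

Repeat across independent dishes, and treat changes near your optical resolution as approximate. A stable red center within an expanding green layer supports addition at the surface.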